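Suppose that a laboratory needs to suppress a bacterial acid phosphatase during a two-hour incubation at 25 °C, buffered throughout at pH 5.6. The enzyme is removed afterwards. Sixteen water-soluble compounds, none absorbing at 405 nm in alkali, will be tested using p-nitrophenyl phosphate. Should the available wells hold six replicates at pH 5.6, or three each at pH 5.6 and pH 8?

Colour interference can be dismissed, since the compounds are transparent under the reading conditions.

Rejecting candidates under one condition is risky when they will be used under another. An acid phosphatase ligand can stimulate at the acidic optimum yet inhibit at pH 8, an unexplained reversal that normally justifies screening at both. Here, however, the compound meets the enzyme only at pH 5.6. Inhibition at pH 8 would be of no use, so testing at the working pH is sufficient.

Choose the six replicates. Test each compound at 100 µM with 1 mM substrate, stop in NaOH during the linear phase, and subtract enzyme-free blanks. Keep those that reproducibly lower the rate beyond the scatter of the vehicle controls.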